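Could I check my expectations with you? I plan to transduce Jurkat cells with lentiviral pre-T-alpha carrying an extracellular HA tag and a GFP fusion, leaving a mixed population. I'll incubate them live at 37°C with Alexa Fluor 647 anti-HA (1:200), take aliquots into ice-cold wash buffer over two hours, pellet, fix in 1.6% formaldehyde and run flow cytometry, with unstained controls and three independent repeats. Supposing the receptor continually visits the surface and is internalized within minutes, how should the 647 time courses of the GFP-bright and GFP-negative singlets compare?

Each receptor reaching the surface can pick up antibody and carry it inside. Alexa 647 tolerates acidic endosomes, and you aren't stripping the cells, so you'll measure surface plus accumulated label. Even a small surface pool can therefore build a large signal.

Could warm cells simply drink or stick enough antibody to mimic that? A 1:200 dilution is probably around 10 nM, or six molecules per femtolitre. Even tens of femtolitres of fluid uptake would bring in only a few hundred antibodies, whereas an overexpressed, cycling receptor should capture many thousands. Besides, the GFP-negative cells share the tube, so they report both drinking and sticking, and neither should favour the GFP-bright cells appreciably.

So the GFP-bright singlets should start with a modest surface signal and climb steadily, separating clearly within tens of minutes and perhaps bending towards a plateau as dye loss balances uptake. The GFP-negative singlets should stay nearly flat, a little above the unstained control, with the gap widening over the two hours.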